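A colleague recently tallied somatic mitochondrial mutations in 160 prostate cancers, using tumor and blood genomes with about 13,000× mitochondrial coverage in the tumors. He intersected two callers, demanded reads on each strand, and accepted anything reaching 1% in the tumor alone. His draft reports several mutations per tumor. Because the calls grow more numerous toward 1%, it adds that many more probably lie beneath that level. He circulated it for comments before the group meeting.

The count is not yet secure, and the extrapolation should be removed. A rise toward the cutoff is also what systematic error produces, and it could inflate the total severalfold. High coverage only measures such an error more precisely. Two callers can repeat one mistake, both strands can carry it, and it can land just over the line in tumor and just under in blood.

He should first rebuild a conservative set, requiring over 5% in tumor, under 1% in blood, both callers and a minimum of two mutant reads per strand. Positions 513–525 and 3105–3109 should be removed as error-prone.

He should then break this set down by substitution, strand and trinucleotide context. Genuine mutations are predominantly heavy-strand C>T and light-strand T>C. The control region needs its own panel because the bias runs the other way there.

The essential addition is the same figure for calls at 1–2%, 2–3% and 3–5%. Eroding strand bias and growing transversions, especially T>G, would indicate artifacts. A clean result for oxidative C>A would not clear these calls.

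To size the problem, he can calculate (p − r)/(1 − r), with p the suspect substitution's share of a bin and r its share of the conservative set. This gives an approximate floor on the false fraction, provided that true mutations look alike across heteroplasmy levels.

The headline figure should use 5% unless all the bins he adds resemble the conservative set. He should check that figure and any recurrent sites against independent prostate cohorts. One or two mutations per tumor is a rough expectation at 5%, though tissues vary.

Finally, the draft should describe abnormal lower calls as unresolved, without implying that low-level mutations are scarce. Claims about them require validating a subset in independent, error-corrected libraries. The artifact's cause and exact rate are not established, and his own spectra may yet support 1%.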